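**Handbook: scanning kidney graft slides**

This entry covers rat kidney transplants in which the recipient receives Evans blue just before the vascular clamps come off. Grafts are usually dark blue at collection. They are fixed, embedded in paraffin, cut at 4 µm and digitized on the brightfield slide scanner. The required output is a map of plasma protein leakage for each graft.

Most people first threshold blue pixels, but leaked dye can be invisible in these sections, leaving mainly vessels selected.

1. Immunostain for albumin before scanning, because this reveals the escaped protein.
2. Count tubules with luminal or diffuse cytoplasmic staining. Exclude vessels and small droplets, which normally contain albumin.
3. Scan an unstained neighbor for reflow, because blue red cells mark blood arriving after injection.
4. Compare both scans with the graft's gross color, because the supporting evidence is thin and comes from arterial clamping.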